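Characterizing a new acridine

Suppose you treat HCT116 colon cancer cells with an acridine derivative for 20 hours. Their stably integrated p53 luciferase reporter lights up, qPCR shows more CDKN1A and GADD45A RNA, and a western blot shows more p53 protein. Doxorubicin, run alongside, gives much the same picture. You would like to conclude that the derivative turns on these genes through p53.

That conclusion needs cells lacking p53. Intercalators that unsettle nucleosomes can drive an integrated reporter in its absence, and at least one drives endogenous targets too, even though it also raises p53 protein in wild-type cells. Resemblance to doxorubicin adds little, because that drug damages both DNA and chromatin and can itself bypass p53.

Pool several HCT116 knockout clones and confirm that p53 is undetectable after treatment. Measure luciferase and transcripts beside the parental line over a fine dilution series. Replace doxorubicin with bleomycin, which cuts DNA without displacing histones and should activate only the parental reporter. Add aclarubicin, which should work in either genotype.

Correct for cell number and verify that knockout luminescence exceeds background. Give both the ratio to vehicle and the increase over vehicle, since knockout can collapse the baseline.

A response that disappears is p53-dependent. One that survives is at least partly independent and calls for a micrococcal nuclease ladder, with comet assays in parallel. Laboratories have not all seen this behavior, so let your controls establish whether it applies.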